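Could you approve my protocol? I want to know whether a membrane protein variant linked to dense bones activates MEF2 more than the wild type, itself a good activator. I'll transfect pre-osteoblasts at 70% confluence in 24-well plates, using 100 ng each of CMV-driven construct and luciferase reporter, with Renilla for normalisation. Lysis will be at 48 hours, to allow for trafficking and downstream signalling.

What catches my eye is that you are comparing two working proteins after both have piled up well beyond natural levels. Excess tends to flatten contrasts. Engineers of bacterial sensors find that an overabundant activator fires their reporter even without its chemical trigger, so that adding the trigger makes less difference.

In your wells, two days' worth of wild-type protein could push the reporter about as far as the variant can. The ratio would slide toward one, and you might wrongly call the variant ordinary. Renilla won't correct that.

Please change the harvest. In these cells, a gap of around threefold can close by 24 hours, probably because the response hits a ceiling, and even a membrane protein acting indirectly can signal well before then. Keep your DNA amounts and lyse about 9 hours after adding the mix, treating that as a starting point rather than a proven optimum. Divide each signal by a neutral plasmid control harvested alongside it, then divide variant by wild type. Blot matching 9-hour wells to confirm equal protein, and move somewhat later only if the signals barely clear the control.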